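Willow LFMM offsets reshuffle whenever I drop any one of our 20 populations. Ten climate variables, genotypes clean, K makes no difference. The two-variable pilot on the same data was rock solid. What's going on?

You're most likely overfitting. Climate effects are estimated from effectively 20 points, however many willows you genotyped, and with ten correlated predictors fitted jointly, each population can swing the coefficients. Your stable pilot fits that explanation. I'd work through it in this order:

1. Check correlations and variance inflation factors across the 20 sites. Correlations above about 0.7 or VIFs above 5 point to collinearity, though ten predictors are too many for one fit even without it.
2. Refit with two or three weakly correlated variables chosen for willow biology, such as summer moisture and winter cold. If there's no clear choice, use two or three climate PCs, projecting future climate with the present scaling and loadings.
3. If your ten probably include the true drivers, also fit one LFMM per standardized variable, which avoids dividing effects among correlated predictors. Bind the effect sizes as columns of B and compute dᵀBᵀBd/L, for climate change d and L SNPs. This double-counts shared effects and is unproven on real data, so compare rankings with step 2.
4. Drop each population again, keeping the scaling fixed and predicting all 20 sites each time. Spearman correlations with the full fit of around 0.9 or better would reassure me.
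5. If a few sites still jump, see whether their future climates fall outside your sampled range, and flag those offsets as extrapolations.

If you need all ten variables in one model, try a stronger ridge penalty (lambda in lfmm2) and report each population's range of ranks. Otherwise, the pilot is a defensible fallback, provided you chose its variables before seeing the offsets. Show plain climate distance alongside it, since stable rankings alone don't establish that offsets predict fitness.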